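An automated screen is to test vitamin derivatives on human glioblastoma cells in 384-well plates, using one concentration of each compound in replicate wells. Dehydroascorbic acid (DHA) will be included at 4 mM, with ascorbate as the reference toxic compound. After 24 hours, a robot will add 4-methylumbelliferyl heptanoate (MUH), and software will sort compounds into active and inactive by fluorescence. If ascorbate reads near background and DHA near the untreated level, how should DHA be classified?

An automatic verdict of inactive would mistake unchanged esterase activity for an unchanged culture. Within the linear range, fluorescence is proportional to cell number N times activity per cell a, so

F/F₀ = (N/N₀) × (a/a₀),

where zero marks untreated wells. A ratio near one implies unchanged N only if a is constant and the response is linear. Ascorbate's near-total kill tests neither condition. Indeed, glioblastoma cells given 4 mM DHA for 24 hours keep nearly full MUH signal while sulforhodamine B (SRB) staining falls by up to around half.

So extend the run. Directly after the fluorescence read, program two cold phosphate-buffered saline washes, 30 minutes in 10% trichloroacetic acid at 4 °C, and standard SRB staining. Export both signals as percentages of their untreated controls.

Is this sure to work? You can rely on SRB to measure attached protein independently of esterase activity, and it does reveal this DHA effect. It will not tell you whether cells died, detached or grew more slowly. Score DHA as active whenever its SRB decrease exceeds replicate scatter.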